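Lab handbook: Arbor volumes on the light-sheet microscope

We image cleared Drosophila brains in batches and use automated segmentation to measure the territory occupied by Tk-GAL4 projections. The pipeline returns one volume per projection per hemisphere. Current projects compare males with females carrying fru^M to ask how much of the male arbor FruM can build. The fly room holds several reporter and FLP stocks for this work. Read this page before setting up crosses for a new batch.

1. Make fru^M/fru^4-40 your test female. This choice matters most. Over the deficiency, fru^M gives male cell numbers and gross morphology. A simple cross to a reporter gives fru^M/+ daughters with an incomplete cluster, and missing cells could be misread as reduced arbor growth. Both genotypes have one FruM-producing copy, and why they differ is unsettled.

2. Prepare the reporter stock with fru^4-40 in advance. Because fru is on chromosome three, insertions there may need to be recombined with the deficiency.

3. Restrict labeling with Otd-nls:FLPo. The fru^FLP knock-in reduces fru function without abolishing it, so a fru^M/fru^FLP female is yet another genotype.

4. Raise the controls together. Males that are +/+, +/fru^4-40 and fru^M/fru^4-40 reveal effects of the alleles themselves. Females without fru^M show the baseline labeling, and fru^F/fru^4-40 males show whether FruM is required.

5. Enter both fru alleles in each file name. This prevents the pipeline from merging unlike females. If you include fru^M/+, run a small pilot to learn how far it falls short.

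6. Count somata before segmenting. Use projections and FruM staining to identify them, expecting roughly five or six per male hemibrain, depending on the reporter. Note weakly labeled cells, because a neuron below threshold may still be present.

7. Trace the neurons and register them to a standard brain. Compare counts and main projection volumes across full genotypes, using ANOVA followed by Tukey's test. Having both measures helps separate fewer cells from smaller arbors.

8. Judge any deficit by the deficiency females. Recovery in them implicates the allele pairing, while a lasting deficit makes doublesex more plausible.

9. Limit the claim to the anatomy measured. The heterozygote effect is established only for this class, so retest it with other drivers. Doublesex-dependent cells such as P1 are not masculinized this way, and a male-shaped arbor does not ensure male behavior.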